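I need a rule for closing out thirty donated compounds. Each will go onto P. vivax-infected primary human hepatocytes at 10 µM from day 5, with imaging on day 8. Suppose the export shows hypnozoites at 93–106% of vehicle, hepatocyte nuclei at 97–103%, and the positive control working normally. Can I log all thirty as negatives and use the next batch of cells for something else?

A negative would be doubtful if the dose had harmed the hepatocytes, because hypnozoite counts often rebound in such wells. Nuclei loss of about 20% or more would send me to lower doses. Here, though, the nuclei match vehicle for all thirty, and a negative at a nontoxic 10 µM usually holds up in the day-8 dose response. I can take these parasite counts at face value. I will log the compounds as inactive in this day-8 assay and give the next batch of cells to new ones.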